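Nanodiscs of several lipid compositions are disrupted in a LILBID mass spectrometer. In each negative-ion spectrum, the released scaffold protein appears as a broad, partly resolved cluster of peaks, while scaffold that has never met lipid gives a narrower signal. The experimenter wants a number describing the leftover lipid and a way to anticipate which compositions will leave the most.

Every retained lipid adds one lipid mass, m, to a scaffold ion. The cluster's centroid therefore moves by m times the mean load. Because different ions carry different loads, the cluster also broadens, and its excess width in units of m defines a separate count of spread:

N = (loaded monomer width − bare scaffold width) / m.

Both widths are full widths at half maximum on a mass axis.

Loads also depend on assembly quality and on how violently discs break. Compare only preparations that are uniform by size exclusion, at a single laser energy that resolves monomer adducts, and check N against those adducts.

Predicting N requires asking what the scaffold touches. Dehydration strengthens polar bonds, which seems to favor anionic headgroups, yet the scaffold chiefly contacts tails. That may be why dioleoyl phosphatidylcholine, phosphatidylglycerol and phosphatidylserine come out level. Start from the chains, then. Short saturated chains nearly halve phosphatidylglycerol retention while leaving phosphatidylcholine high, and smaller scaffolds trim the short-chain counts further. The mechanism is unproven and the sizes are approximate, so use replicates to judge small differences.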